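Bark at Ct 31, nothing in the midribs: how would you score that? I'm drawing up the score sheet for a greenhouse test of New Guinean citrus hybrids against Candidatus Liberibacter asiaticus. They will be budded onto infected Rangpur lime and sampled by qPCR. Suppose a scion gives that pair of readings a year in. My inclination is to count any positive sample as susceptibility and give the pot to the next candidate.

Stems of Oceanian citrus on infected Rangpur lime can amplify, even at the apex, in plants whose leaves and forced regrowth test negative and whose budwood fails to transmit. Your rule would discard promising candidates.

What separates them from susceptible plants is leaves, transmission and regrowth, so score those, with sweet orange controls throughout. Continue leaf testing to 24 months. Graft tip budwood onto healthy sweet orange and test its leaves at 12 and 24 months. Finally, prune to 5 cm above the union and test new leaves 30 days later.

Enter "stem only", keep the plant and schedule the grafts.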